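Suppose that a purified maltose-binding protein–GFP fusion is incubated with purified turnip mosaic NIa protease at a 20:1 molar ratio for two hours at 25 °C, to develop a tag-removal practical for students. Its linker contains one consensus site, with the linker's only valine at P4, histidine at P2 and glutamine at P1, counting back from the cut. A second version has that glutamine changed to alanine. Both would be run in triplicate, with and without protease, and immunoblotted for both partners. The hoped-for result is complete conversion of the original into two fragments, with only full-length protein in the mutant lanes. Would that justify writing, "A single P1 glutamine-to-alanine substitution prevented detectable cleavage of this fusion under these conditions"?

Let's start with what the protease sees. It recognises valine at P4, histidine at P2 and glutamine at P1, so the mutant keeps some binding contacts but loses a major determinant of cutting. Might it still be cut slowly? It might, but enough cutting to detect would give fragments, and you'd only write the sentence if there were none.

Could the enzyme slide along and use a neighbouring position instead? There's no other valine in the linker to set up a second consensus site. And a cut at some poorer site, in the linker or well inside either partner, would produce smaller bands, which again isn't the result we're supposing.

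So could the mutant be cut and the products escape notice? We'd expect roughly 42 kDa for maltose-binding protein and 27 kDa for GFP, both well separated from a fusion of about 70 kDa. They could in principle degrade, precipitate or transfer badly, but the original yields essentially the same fragments, and seeing both there shows that they survive and can be detected. The protease may run near GFP, though you're identifying the bands with antibodies rather than by size alone.

What if the enzyme were inactive, or the original simply fell apart? Complete conversion with protease, alongside intact protein without it, answers both, and triplicates make a missed addition an implausible explanation for the mutant. I suppose alanine could alter the linker's accessibility as well as its recognition, but your sentence doesn't claim a mechanism.

That leaves trace cleavage below the blot's limit, or cleavage with more enzyme or an overnight incubation. The words "detectable" and "under these conditions" already allow for those, and "this fusion" avoids generalising to other substrates.

So yes, run it as planned, and if you get that result, the sentence is justified as written.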